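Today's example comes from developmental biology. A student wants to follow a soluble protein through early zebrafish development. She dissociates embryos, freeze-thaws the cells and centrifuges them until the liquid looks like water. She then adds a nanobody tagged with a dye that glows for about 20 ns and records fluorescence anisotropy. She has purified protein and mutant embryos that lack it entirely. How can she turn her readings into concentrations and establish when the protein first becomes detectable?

Her numbers come from rotation. Polarized light excites the dye, and the more the probe turns before emitting, the lower the anisotropy. We write r = r0/(1 + τ/θ), with r0 near 0.4, lifetime τ and rotational correlation time θ. Binding lengthens θ, but so can the DNA and RNA dissolved in that clear liquid. Increase a free nanobody's θ from 9 to 13.5 ns and it reads 0.16 instead of 0.12. She could mistake that for protein, and a protein assay on the extract would give her no warning.

So nucleic acids go first. She should freeze-thaw three times in PBS with 5 mM MgCl2, 0.01% Triton X-100 and protease inhibitors. These must be EDTA-free, because the next reagent needs magnesium. She adds a Benzonase-type nuclease to destroy both DNA and RNA, beginning with 90 minutes at 37 °C. She spins at 20,000 × g for 20 minutes at 4 °C, gives the supernatant 10 minutes with probe, and reads.

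Did it work? Those conditions come from human cells, and viscosity remains a suspected explanation. She must compare an irrelevant nanobody bearing the same dye in buffer, digested extract and extract warmed without enzyme. She increases dose or time until background stops dropping and reports the drop as nuclease-sensitive background. Extracts poor in nucleic acids will gain little. She also immunoblots for intact, soluble target, trying colder digestion if it is unstable. Any leftover offset calls for a probe-free optical check, followed by a test for nonspecific binding.

Next, she subtracts the irrelevant nanobody's reading from each sample. This tidies up the residual offset, although it could never have restored the range. She spikes purified protein into identically digested mutant extract, remaining below saturation and topping up every well to the same total extract. Last of all, she takes the standard deviation of digested mutant blanks, multiplies by 3.3 and divides by the calibration slope. That is her detection limit.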